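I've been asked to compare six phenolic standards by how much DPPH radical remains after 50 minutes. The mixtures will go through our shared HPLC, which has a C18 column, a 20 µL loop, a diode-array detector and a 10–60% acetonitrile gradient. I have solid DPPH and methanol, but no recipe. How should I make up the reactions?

The thing I'm counting is reactive, and it has a whole separation to get through first. Analytical steps can turn such molecules into forms that mimic a real result. I remember that PCR of unspliced bZIP60, a plant message, can produce a spliced-size product, probably through miscopying at hairpins. My counterpart is reduced DPPH-H formed during the run, which would flatter the standards or leave no radical to measure.

Watery gradients do consume DPPH, sometimes all of a 1 mM injection. I'll therefore inject it alone at 0.5–3 mM with our gradient, and work above where the ratio of radical (517 nm) to DPPH-H (330 nm) levels off. If 2.5 mM qualifies, I'll mix five volumes of 3 mM DPPH with one of 3 mM standard.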